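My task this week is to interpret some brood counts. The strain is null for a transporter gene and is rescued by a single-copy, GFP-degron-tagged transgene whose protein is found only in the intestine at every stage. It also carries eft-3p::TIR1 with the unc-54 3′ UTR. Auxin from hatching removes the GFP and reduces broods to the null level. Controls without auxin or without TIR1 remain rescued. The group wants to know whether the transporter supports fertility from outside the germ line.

The driver makes me pause, because it isn't reliably confined to the soma. During long auxin exposures it can strip a tagged protein from germ cells, so a fertility defect may be wrongly credited to other tissues. Not every lab finds this. With a ubiquitous tagged protein, I would settle it by quantifying germ cell signal and setting germline-only depletion beside depletion in individual somatic tissues.

Where could degradation happen in this strain, though? The native gene makes nothing, and the rescuing protein stays in the intestine throughout life. Germ cells lack the transporter in treated and control worms alike. Whatever TIR1 they contain, auxin cannot lower their supply of it.

So I'll carry on with the ordinary analysis. I'll plot brood size per mother, compare the treated group with both controls and the null, and include the images showing intestinal GFP loss. My summary will say that the intestinal transporter supports fertility non-autonomously in this rescued strain. Additional driver crosses aren't needed for that statement.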